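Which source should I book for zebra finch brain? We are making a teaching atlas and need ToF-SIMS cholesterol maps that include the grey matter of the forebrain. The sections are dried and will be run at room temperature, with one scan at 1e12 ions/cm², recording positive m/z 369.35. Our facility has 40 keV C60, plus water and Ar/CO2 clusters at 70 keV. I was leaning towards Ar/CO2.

Book water, since you need grey matter. Ar/CO2 is soft, but sparing molecules only helps if enough are ejected and ionised. In this kind of scan, expect even the harsher 40 keV C60 to give more m/z 369 counts. Either of those two can leave grey matter nearly dark, although C60 works very well in some labs. The evidence is narrow and may not transfer to finches, so run the beams at the same dose on fresh areas of a spare section, and compare counts per incident ion in grey and white matter.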